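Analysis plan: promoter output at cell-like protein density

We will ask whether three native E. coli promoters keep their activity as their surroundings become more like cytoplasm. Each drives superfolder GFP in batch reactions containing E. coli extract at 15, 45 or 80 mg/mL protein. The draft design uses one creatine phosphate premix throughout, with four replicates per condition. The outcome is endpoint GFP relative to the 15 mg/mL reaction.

A hasty analysis would blame crowding for losses that the premix may cause. Optimal nucleoside triphosphate (NTP) concentration rises with extract concentration, so a fixed recipe handicaps dense reactions. We will therefore test every extract level at 1×, 2× and 3× NTP, where 1× is 1 mM each ATP and GTP and 0.67 mM each CTP and UTP. After retuning magnesium, we will compare each level at its own optimum, since high NTPs inhibit dilute extract. Evidence across promoters is thin, so we will confirm each optimum on separate days.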